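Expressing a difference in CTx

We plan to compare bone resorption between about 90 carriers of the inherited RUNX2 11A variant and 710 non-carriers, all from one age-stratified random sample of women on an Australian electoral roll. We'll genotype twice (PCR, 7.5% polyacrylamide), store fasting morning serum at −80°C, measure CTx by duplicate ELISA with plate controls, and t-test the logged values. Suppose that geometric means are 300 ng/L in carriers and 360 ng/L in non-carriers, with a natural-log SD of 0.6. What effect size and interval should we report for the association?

Your ELISA responds to type I collagen fragments released during resorption, but their serum concentration also depends on feeding, time of day and renal clearance. Fasting morning collection deals with most of the first two. For clearance to explain the result, carriers would need substantially better kidney function as a group, and there is little reason to expect that within one population sample.

Menopause and antiresorptive treatment also move CTx considerably. However, neither can alter genotype, and both groups were recruited together. Even if menopause doubled CTx, you would need roughly 26 percentage points fewer postmenopausal women among carriers to produce this gap, whereas chance imbalance is typically five or six points. Such variation is already part of your SD, so adjustment for age and menopause should mainly improve precision.

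If the variant had no association with CTx, you would expect a ratio near one. The standard error of the log difference is 0.6 × √(1/90 + 1/710), or 0.067, so chance would usually give ratios between 0.88 and 1.14. Your log difference is ln(300/360), or −0.182, with a 95% interval of −0.314 to −0.051, and lies 2.7 standard errors from zero.

Report a geometric mean ratio of 0.83 (95% confidence interval 0.73–0.95; p about 0.007), alongside the two geometric means. In words, carrying 11A is associated with about 17% lower serum CTx, with an interval of 5% to 27% lower. If you also want a standardised effect, it is −0.30 SD on the log scale (−0.52 to −0.08).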